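How can removing a cell type leave its job still being done? Mice stripped of nearly all their neutrophils degrade oxidation-sensitive implants almost on schedule, although blocking oxidant production by these and related immune cells halts degradation. The few remaining neutrophils may supply enough.

Gene delivery has a comparable weakness. In a dish of mast cells, those that miss the plasmid keep secreting normally and mask the change in the others. Either way, incomplete reach can pass for unimportance.

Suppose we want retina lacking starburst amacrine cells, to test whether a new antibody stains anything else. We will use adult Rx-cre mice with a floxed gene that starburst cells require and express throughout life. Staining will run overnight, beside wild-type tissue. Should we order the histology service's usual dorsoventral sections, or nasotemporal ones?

This negative control relies on removal being total. Starburst cells from unrecombined progenitors would linger like the spared neutrophils, and their genuine staining could make us reject a good antibody.

Choose nasotemporal sections. Rx-cre can leave patches of undeleted cells everywhere except nasal retina, which dorsoventral cuts miss. That distribution may differ between colonies.

1. Mark each eye before removal and note its side.
2. Confirm regional deletion by staining oriented wholemounts for the floxed gene's protein.
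3. Section near the optic nerve head and score nasal retina separately, beside nasal wild-type fields.
4. Co-stain any labelled cells for ChAT and that protein. Cells with both are starburst cells that escaped deletion.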